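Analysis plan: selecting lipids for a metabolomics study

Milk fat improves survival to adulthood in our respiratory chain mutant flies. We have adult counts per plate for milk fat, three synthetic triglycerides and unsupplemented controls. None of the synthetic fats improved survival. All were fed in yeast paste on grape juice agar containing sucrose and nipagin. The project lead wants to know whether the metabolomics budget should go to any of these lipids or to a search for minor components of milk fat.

Allocation will wait for one further survival assay, because the existing negatives could send us searching for an ingredient we already have. Nipagin can impair mitochondria and may mask a synthetic fat's benefit even where milk fat works. Support comes from a single fly mutant, and our counts cannot reveal this interaction because every plate contained nipagin.

We will repeat all five diets on fresh agar with and without nipagin, in mutants and healthy controls, at the original doses and with the same delivery. Each condition will start with five independent plates of 25 first-instar larvae, with more added if variation requires. Microbial growth will be logged.

For each lipid, we will calculate masking = (supplemented − unsupplemented survival without nipagin) − (supplemented − unsupplemented survival with nipagin). Confidence intervals will treat plates as replicates. Reduced survival in healthy controls will be flagged as possible toxicity.

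A lipid will advance to metabolomics on nipagin-free medium if it outperforms the unsupplemented control there. We will compare it with milk fat before crediting it with the whole effect. If none advances, we will examine purity, dose, uptake and combinations before funding the wider search.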